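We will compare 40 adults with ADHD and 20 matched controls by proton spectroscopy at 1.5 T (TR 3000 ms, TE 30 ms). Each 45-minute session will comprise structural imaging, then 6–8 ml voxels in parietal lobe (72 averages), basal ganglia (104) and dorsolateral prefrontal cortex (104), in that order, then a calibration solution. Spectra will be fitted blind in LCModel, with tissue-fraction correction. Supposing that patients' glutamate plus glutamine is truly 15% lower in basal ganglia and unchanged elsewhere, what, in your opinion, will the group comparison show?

The first consideration is whether the protocol fits the session. At a TR of 3 seconds, the three spectra take 3.6, 5.2 and 5.2 minutes, totalling 14. Allowing roughly 10 minutes for imaging and 15 for positioning, shimming and water references leaves about 6 for calibration, so nothing needs to be cut short.

A more serious possibility is that patients move more, especially later in the session, broadening their lines and biasing the fits. Blind fitting would not prevent this. However, a 2 mm shift replaces only about a tenth of a voxel 2 cm across, and if the incoming tissue differs in concentration by 30%, the error is roughly 3%. LCModel also accommodates modest line broadening. In cooperative adults over five-minute acquisitions, a group bias of a few percent is plausible, whereas erasing the deficit or creating a comparable one elsewhere would need about 10–15%. Degradation that severe should be apparent in linewidths and signal-to-noise ratios, particularly in the prefrontal voxel, which comes last.

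Precision is the remaining limit. Glutamate and glutamine overlap at 1.5 T, but their sum is measurable at TE 30 ms, even with the broader lines of the iron-rich basal ganglia. Assuming a rough between-subject scatter of 15–20%, including measurement error, groups of 40 and 20 give a standard error on the difference of about 4–5.5%. A 15% deficit is then 2.7–3.7 standard errors, corresponding to roughly 75–95% power before any correction for testing three regions.

The comparison will most likely show significantly lower glutamate plus glutamine in the patients' basal ganglia, by about 15% give or take five percentage points, with no significant difference in parietal or dorsolateral prefrontal cortex. Motion may add some scatter, but is unlikely to change that pattern.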